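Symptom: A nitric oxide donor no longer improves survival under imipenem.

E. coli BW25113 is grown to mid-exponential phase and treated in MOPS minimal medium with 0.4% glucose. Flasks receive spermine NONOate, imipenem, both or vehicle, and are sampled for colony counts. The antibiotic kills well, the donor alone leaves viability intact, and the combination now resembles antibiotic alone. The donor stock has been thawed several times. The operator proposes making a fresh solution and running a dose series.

These cells are already growing on glucose in minimal salts. A missing effect calls for a change of medium when enteric bacteria are tested in rich broth, where they seem able to preserve proton motive force despite NO. That explanation does not apply here, so go ahead with the fresh stock and titration.

1. Dissolve new donor in cold 10 mM NaOH, keep it on ice away from light, and use it that day. NONOates release NO at neutral pH, so avoid making working dilutions in medium ahead of time.

2. Check old and new stocks by ultraviolet absorbance in alkali, using the supplier's wavelength and extinction coefficient. A low reading in the old stock points to decay.

3. Grow exponential cells in the same MOPS medium. Hold density, flask volume and shaking constant, because cells and oxygen both consume NO.

4. Try a series such as 0, 250, 500 and 750 µM donor, each with and without imipenem. Give every flask the same amount of alkaline vehicle and confirm that the pH holds.

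5. Plate at the start and at the usual endpoint, washing or diluting away the drug. Follow growth in the antibiotic-free flasks.

6. Express survival as final CFU divided by initial CFU. At each dose, divide survival with donor and drug by survival with drug alone, and take log10. A value of 1 means tenfold protection. Exclude doses that kill by themselves, since bactericidal NO may enhance antibiotic killing.

7. Confirm the outcome with independent cultures.

If fresh donor restores protection at the original dose, discard the old stock and resume work. If more donor is needed, look for a heavier inoculum or other causes of faster NO removal. If no dose works, verify NO release directly and restart the strain from frozen stock. Record the working dose together with the medium.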